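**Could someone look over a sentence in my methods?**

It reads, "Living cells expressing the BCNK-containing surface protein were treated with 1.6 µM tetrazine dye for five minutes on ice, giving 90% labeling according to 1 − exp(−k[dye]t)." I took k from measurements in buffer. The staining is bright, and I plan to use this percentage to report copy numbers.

**Best answer:** Your k comes from buffer, but your protein sits on cells. There, expect a 1-2 minute spurt, then slow gains, reaching nearer 20%. Pushing concentration, time or temperature pays poorly, and higher concentrations can damage cells.

Substitute a measured percentage. Using a cytoplasmic eGFP fusion, divide each channel's membrane count rate by its single-molecule brightness, obtained through fluorescence correlation spectroscopy (unquench the dye with BCNK first). Multiply the resulting dye-to-eGFP ratio by 0.8 to allow for dark eGFP. Experience varies among labs, so run this before quoting either figure.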